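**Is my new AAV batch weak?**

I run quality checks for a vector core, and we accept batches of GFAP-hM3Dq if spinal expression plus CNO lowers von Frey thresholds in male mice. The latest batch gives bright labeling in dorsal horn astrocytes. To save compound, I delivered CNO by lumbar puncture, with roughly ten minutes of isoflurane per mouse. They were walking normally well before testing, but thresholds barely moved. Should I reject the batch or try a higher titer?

Retest with awake dosing before doing either. Touch and movement in the first minutes of astrocyte activation seem to decide whether nociceptive synapses get stronger or weaker. Your mice spent those minutes asleep, so a perfectly good vector could leave thresholds flat. Walking around afterward may be too late.

Use habituated mice, give CNO intraperitoneally while they are awake, and put them straight back down to roam. Keep handling consistent and log activity for 15 minutes or more. Include control-vector mice given CNO and, ideally, mice carrying an accepted batch.

Measure at around 1.5, 4.5, 24 and 48 hours. Take each mouse's change from baseline, average by group, and subtract the control average. A clear drop means the batch works.

If you need spinal delivery, implant a catheter days ahead and pilot awake injections through it.

This reasoning comes from systemic dosing in male rats. Mice, intrathecal delivery and very brief anesthesia are uncertain, so don't assume a quicker puncture is safe. Check by giving the same dose by the same route, awake and anesthetized.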